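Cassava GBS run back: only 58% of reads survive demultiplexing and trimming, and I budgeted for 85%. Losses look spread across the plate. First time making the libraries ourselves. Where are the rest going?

My best bet is adapter dimers and very short inserts, which are common in first libraries and affect the whole plate. Check the logs to see which step loses the reads, then inspect a few thousand rejects.

- If they fail at trimming, with adapter straight after the barcode and overhang, they're dimers. Titrate adapter on a few samples, trying a half and a quarter of your current amount, and clean the pool with 0.8x beads.
- If a little cassava sequence precedes the adapter, the inserts are short. Tighten size selection, and make sure the trimmer clips these reads and keeps those above about 30 bases.
- If they fail at demultiplexing but look intact, check the barcode key, enzyme setting and handling of variable barcode lengths. Rerunning could recover them.
- If the barcode or cut site has Ns or poor quality, suspect low base diversity. Allow one mismatch if your barcodes permit, and ask for 10 to 20% PhiX next time.

Run leftover pool on a Bioanalyzer too. A sharp peak around 120 to 140 bp supports dimers, and even a small one matters because short molecules cluster preferentially. If it survives a second bead cleanup, gel purify roughly 200 to 500 bp.

You have about two thirds of your planned depth, so check missingness and heterozygote calls before paying to resequence the cleaned pool.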